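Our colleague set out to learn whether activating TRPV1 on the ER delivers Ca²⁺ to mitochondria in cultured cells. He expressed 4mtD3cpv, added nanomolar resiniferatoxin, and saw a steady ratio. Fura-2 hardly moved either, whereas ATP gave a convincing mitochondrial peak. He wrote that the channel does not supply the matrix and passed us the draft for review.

Most people would also begin with a ratiometric probe, since ratios resist artifacts. However, SERCA keeps retrieving Ca²⁺ during a slow leak, and the matrix may scarcely exceed its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv can miss that change while reporting ATP perfectly well. Fura-2 can miss the leak too.

We recommend repeating the work with mito-R-GECO1, whose reported Kd is about 0.14 µM. Any alternative should have a wide dynamic range and a large occupancy change just above rest. Occupancy is Cⁿ/(Kdⁿ + Cⁿ), for free Ca²⁺ C and Hill coefficient n.

1. Transfect, then wait 48 hours.
2. Collect RFP images every 5 seconds at room temperature in Ca²⁺-free buffer containing 1 mM EGTA.
3. After a baseline, apply resiniferatoxin for several minutes. Titrate as high as 10 µM, ideally against an ER sensor, because nanomolar doses may be insufficient. Do not preincubate, as matrix Ca²⁺ can be depressed by 30 minutes.
4. End with 1 µM ionomycin to verify a working sensor and remaining stores.
5. Subtract background and compute (F − F₀)/F₀ for each cell, taking baseline as F₀. Compare with time-matched vehicle and state the fraction responding.
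6. Keep 100 µM ATP as a control on separate coverslips, but accept a negative only after confirming ER release.
7. Pretreat with 10 µM 5′-iodoresiniferatoxin, which should block most release. Run it alone too, since it can lower the matrix signal, and use knockdown to address off-target effects.
8. Monitor matrix pH in parallel, because alkalinization can brighten this probe.

The sensor preference rests on one cell line and agonist, without a reported pH control, so these checks matter. Published affinities also vary, and dynamic range may explain part of the advantage. He should retain 4mtD3cpv for resting comparisons and larger transients, which can saturate mito-R-GECO1.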